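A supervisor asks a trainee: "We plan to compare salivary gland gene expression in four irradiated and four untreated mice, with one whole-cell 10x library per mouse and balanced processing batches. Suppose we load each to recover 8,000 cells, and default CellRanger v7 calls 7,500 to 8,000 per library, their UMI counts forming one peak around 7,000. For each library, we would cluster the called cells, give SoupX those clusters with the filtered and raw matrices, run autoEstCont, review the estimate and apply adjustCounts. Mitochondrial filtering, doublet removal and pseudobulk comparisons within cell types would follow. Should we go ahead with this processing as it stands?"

Let's start with what irradiation could change besides expression within a cell type. It can deplete acinar cells and make the survivors more fragile, altering both the amount and the composition of ambient RNA. Since salivary secretory transcripts are so abundant, that could masquerade as differential expression in immune or ductal cells. We are estimating the soup and its contribution separately for each library, though, so the correction can follow those differences.

Next we need the called cells to be real, because soup-filled droplets can pass as cells in a secretory tissue. If that were happening on a large scale, we would expect calls well above our target or an extra population at low counts. We have 7,500 to 8,000 calls against a target of 8,000, with one peak around 7,000 UMIs. Those figures hold across libraries, so they also give us no sign that damaged, low-RNA cells are being lost selectively at calling in the irradiated group.

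Does autoEstCont have enough to work with? It needs genes that are strong in some clusters and absent from others, and a whole gland offers distinct epithelial, immune, endothelial and stromal populations. We supply those clusters, the raw matrix supplies the empty droplets, and we review the estimate before subtracting anything. Dying cells and doublets are still present at that point, but we expect only around six percent doublets at this loading, and an estimate drawn from many markers and clusters is unlikely to be driven by a few poor ones. Both are filtered before testing.

Finally, comparing within cell types addresses shifts in their proportions, balanced batches keep processing separate from treatment, and pseudobulk correctly leaves us with four replicates per group. Nothing here suggests an appreciable risk that the processing will manufacture an irradiation effect, so we go ahead as it stands.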